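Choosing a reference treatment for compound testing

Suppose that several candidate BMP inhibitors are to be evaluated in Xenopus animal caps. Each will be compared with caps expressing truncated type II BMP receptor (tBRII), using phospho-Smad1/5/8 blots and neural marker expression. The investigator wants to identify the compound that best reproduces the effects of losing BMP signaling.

Matching tBRII does not demonstrate selectivity, because this receptor inhibits the Activin/Nodal pathway as well. Laboratories obtain varying results, so validate the reference locally. At stage 15, compare phospho-Smad2 and phospho-Smad1/5/8 in every group with tracer-only or vehicle controls. Where tBRII lowers both, attempt a downward titration, although whether this can restore selectivity remains an open question. If it fails, replace the reference or label it a dual inhibitor. Choose compounds that lower phospho-Smad1/5/8 and spare phospho-Smad2, even when others resemble tBRII more closely.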